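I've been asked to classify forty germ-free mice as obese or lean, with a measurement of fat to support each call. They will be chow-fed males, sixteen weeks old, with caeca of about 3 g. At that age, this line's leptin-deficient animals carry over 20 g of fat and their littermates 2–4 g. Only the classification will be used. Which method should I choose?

EchoMRI is the obvious choice, though it takes a signal from the entire animal, and such totals can absorb things that don't belong. I'm reminded of mitochondrial pellets, where readily dispersed protein gets counted along with resistant aggregates. In germ-free mice, the scanner assigns a varying portion of the caecal contents to fat. That can conceal a modest difference from conventional mice, which is why those comparisons need blind depot dissection.

To mislead me, though, it would have to carry a mouse from one class into the other. Even if the entire caecum registered as fat, a lean animal would read about 7 g, nowhere near 20.

I'll calibrate as usual, scan each live mouse, and put the dividing line at 12 g.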